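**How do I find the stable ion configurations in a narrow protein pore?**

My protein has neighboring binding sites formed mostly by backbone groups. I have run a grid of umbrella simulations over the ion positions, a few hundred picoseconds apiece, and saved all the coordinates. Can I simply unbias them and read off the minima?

You could overlook a state that way. Residues that coordinate through the backbone can bind differently depending on their side-chain rotamer, even without side-chain contact, and brief runs cannot equilibrate one that seldom changes.

Check those residues' χ angles across your grid for rare switches or dependence on ion count. Hold any suspect angle in one well across all windows, build that map, and repeat separately for its other wells. Next, reverse the roles by fixing each ion occupancy and calculating the profile along the angle. The maps show what each rotamer stabilizes, while the profiles show when it is favored.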